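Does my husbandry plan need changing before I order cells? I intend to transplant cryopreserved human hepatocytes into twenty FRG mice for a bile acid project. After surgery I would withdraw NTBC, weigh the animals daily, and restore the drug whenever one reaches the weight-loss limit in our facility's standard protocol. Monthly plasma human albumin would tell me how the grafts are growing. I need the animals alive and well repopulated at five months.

Best answer: Your plan is fine as it stands.

The time to worry is when someone carries that protocol over to FRG rats. Only about a third of rats given human hepatocytes reach five months on complete withdrawal, even with rescue at 10% weight loss. Their livers fail quickly, and in moribund rats weight seems not to follow ALT and AST, although that observation has no numbers behind it. For rats I would suggest retrorsine pretreatment, then seven days of 0.2 mg/L NTBC alternating with four days of 5 mg/L. That gets most recipients to five months in one rat line, with the share due to each ingredient still unknown.

Your recipients are mice, the species for which conventional cycling was developed. In them it supports both survival and high human repopulation, so you have no reason to import a rat regimen.

Check cell viability after thawing, record baseline weights, and restore NTBC at your usual limit, or sooner if an animal looks ill. Follow albumin monthly as you intended. Go ahead and order the cells.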